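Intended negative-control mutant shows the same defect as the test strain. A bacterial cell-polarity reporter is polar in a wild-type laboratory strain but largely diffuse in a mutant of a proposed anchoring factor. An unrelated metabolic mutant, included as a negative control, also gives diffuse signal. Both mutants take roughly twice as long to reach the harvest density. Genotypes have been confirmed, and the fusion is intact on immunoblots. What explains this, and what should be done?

Slow growth or altered physiology probably delocalizes the reporter, so the anchoring role is currently unproven.

1. Slow the wild type to the same doubling time using a poorer carbon source and, separately, lower temperature. Diffuse signal supports a general growth effect.
2. Exclude culture age by keeping all strains exponential for about ten generations, then sampling at several densities.
3. Image promptly on pads made with growth medium, because energy depletion can displace polar proteins. Check membrane potential if only the mutants stay diffuse.
4. Complement both mutants, and supplement the metabolic one to restore growth if possible.

If growth-matched controls remain polar, your candidate is still promising. The strongest test either way is rapid anchor depletion, looking for polarity loss before growth slows.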